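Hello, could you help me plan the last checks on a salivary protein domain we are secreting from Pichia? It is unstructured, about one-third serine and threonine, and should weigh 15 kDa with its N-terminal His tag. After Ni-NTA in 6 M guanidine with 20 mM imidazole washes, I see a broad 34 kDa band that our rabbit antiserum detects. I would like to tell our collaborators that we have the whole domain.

Hold that claim until you have checked both ends. O-glycans can more than offset the loss of a large piece, so 34 kDa could be a fragment. Tagless fragments can also withstand your washes, probably by binding through native histidine clusters.

First, send that band for Edman sequencing to find where it begins. Second, compare anti-His and antiserum blots, and look for small pieces on a stained gel. Third, check the far end using a C-terminally tagged version. Meanwhile, tell your collaborators that you have an immunoreactive species running at 34 kDa that may be truncated.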